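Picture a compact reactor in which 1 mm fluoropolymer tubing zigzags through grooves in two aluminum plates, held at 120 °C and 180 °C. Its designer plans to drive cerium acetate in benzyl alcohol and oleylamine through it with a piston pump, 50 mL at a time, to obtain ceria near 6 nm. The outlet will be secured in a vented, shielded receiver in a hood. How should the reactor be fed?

Commission it both with and without co-fed water. The reasoning starts from peristaltically pumped tubing, where this feed clogs alone but flows when accompanied by water, which boils. The plates will heat the same solid-forming mixture, so the risk follows, though their geometry could alter the outcome. Compare 2 mL/min of precursor plus 1.5 mL/min of water, joined cold, against 3.5 mL/min of precursor, using fresh tubing and equal precursor volumes. Inspect flow, deposits, yield, structure and size. Keep the water if only that run flows freely and gives suitable ceria.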